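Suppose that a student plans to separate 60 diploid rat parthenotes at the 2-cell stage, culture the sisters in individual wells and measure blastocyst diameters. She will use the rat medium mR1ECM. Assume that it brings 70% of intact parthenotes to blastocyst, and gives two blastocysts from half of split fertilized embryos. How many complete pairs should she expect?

Any calculation from these figures predicts a joint effect from separate ones. That requires the effect of one treatment to be unchanged by the other, which neither figure tests. If they aggravate each other, the forecast will be too high.

Her two treatments are parthenogenesis and splitting, so an answer of twenty or thirty pairs could be a large overestimate. In mice, split parthenotes can largely fail in KSOM(aa) that supports both comparison groups. The cause is unknown, and in rats this is only a suspicion.

She therefore has no dependable number yet. For mice, the starting choice is a commercial single-step human IVF medium such as SAGE 1-Step, but it may not suit rats. She should compare mR1ECM with another candidate on about 25 split rat parthenotes each, count pairs yielding two blastocysts, and set her sample size from that fraction's lower confidence bound.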